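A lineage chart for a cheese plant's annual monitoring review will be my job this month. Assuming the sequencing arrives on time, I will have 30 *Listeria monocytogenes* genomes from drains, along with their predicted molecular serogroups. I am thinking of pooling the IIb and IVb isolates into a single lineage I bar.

That quick chart could hide lineage III inside the lineage I bar. Some lineage III strains in apple packinghouses carry ORF2819 and type as IIb, and dairy drains might harbor such strains too. I will build a neighbor-joining tree from core-genome allele differences, with references for all four lineages. If every IIb isolate joins lineage I, I will drop my concern for this collection. Any that joins lineage III gets counted there despite its serogroup. I will draw the bars from the tree.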